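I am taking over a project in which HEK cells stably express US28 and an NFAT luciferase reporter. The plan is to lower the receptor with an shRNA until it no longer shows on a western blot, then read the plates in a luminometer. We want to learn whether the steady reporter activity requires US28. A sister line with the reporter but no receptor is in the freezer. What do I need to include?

The shRNA leaves the gene in place, and this receptor signals without a ligand. That catches my attention because, in infected glioblastoma cells, US28 lowered below blot detection still gives most of its inositol phosphate signal. This isn't established for RNA knockdown or transcriptional reporters, so I must check. Otherwise I might take persistent light as proof that US28 is irrelevant.

I will thaw the sister line and run it beside control-shRNA and knockdown cells under matched treatment, with a blot at several exposures. My first question is whether full-expression cells give more reporter signal than the receptor-null cells, since strong signaling in one assay does not guarantee it in another.

If they do, I will calculate (knockdown − null) / (full − null) to find the surviving activity. A knockdown that matches the null is adequate for this reporter. One that sits well above it is still active, whatever the blot shows. In that case I will answer the question about requirement using the receptor-null cells.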